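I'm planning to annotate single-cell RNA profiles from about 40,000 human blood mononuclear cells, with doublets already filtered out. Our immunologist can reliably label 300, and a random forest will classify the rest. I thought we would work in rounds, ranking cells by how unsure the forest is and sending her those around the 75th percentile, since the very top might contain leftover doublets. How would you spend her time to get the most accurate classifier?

Send her the very top of the ranking. Picking at the 75th percentile consistently trains a worse classifier than picking at random.

Begin with 20 labeled cells, cycling through your expected types and taking the strongest remaining marker expresser each time. Train the forest, label the 10 cells with the highest prediction entropy, and retrain until you reach 300. This procedure consistently beats random sampling, although the marker-based start may deserve some credit. Keep doublet removal separate, and pass over an uncertain cell only when independent evidence confirms a doublet or debris.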